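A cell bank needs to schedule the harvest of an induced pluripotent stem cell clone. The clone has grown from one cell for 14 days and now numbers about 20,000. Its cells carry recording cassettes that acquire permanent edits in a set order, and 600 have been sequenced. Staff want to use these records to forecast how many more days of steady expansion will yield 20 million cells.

A thousandfold expansion takes ln(1000)/r days, where r is birth minus death. Doubling r therefore halves the forecast.

The estimate of r comes from branching times, which come from edits. Since edits are ordered and permanent, an ancestor holds at most the prefix common to its descendants. One misclustered cell can shrink that prefix to nothing, and a blank ancestor looks early. An editing model confined to a UPGMA topology should thus crowd divisions near the start. This mechanism is untested, but such re-dating can more than double r.

It follows that cells must be free to move. Infer topology and times jointly in SciPhy, with cassette-specific rates, unequal insertion probabilities and a 14-day origin. Failing that, avoid reconstructing ancestors: multiply order-aware UPGMA branches by 14/(root height) and fit birth-death-sampling on those times. This presumes steady, unsaturated editing and ignores tree uncertainty.

Branching times also reflect sampling, which may be uneven, so estimate that fraction and compare with fixing it at 0.03. Check exp(14r) against 20,000 and ln(2)/r against known doubling times, then convert both ends of r's interval into harvest dates.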